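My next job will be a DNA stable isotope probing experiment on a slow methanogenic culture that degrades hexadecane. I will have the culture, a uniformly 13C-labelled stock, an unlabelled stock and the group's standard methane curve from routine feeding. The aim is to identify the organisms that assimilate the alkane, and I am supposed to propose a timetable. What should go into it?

The usual approach would be to pick one harvest date from the standard curve, but that curve describes only the unlabelled reagent. Methanogenic enrichments can degrade uniformly labelled hexadecane many weeks later. I could end up comparing growing controls with labelled bottles that have hardly begun, and recover too little heavy DNA.

It is tempting to dismiss this because carbon isotope effects are ordinarily small, yet the delay happens. Sensitivity to nearly pure 13C and an inhibitory impurity are both possible explanations, and neither is established. I also can't just add a fixed number of weeks, because our culture and lot might show a different delay or none.

First, I'll inoculate labelled, unlabelled and substrate-free bottles from one culture, at least three of each. I'll add labelled spares, since some may stay inactive, and ask for extra months of incubator space.

Second, I'll measure headspace methane in every bottle every one to two weeks. That costs little compared with repeating the incubation.

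Third, I'll subtract the substrate-free methane and plot the two treatments together.

Fourth, I'll take only active bottles, during each treatment's exponential phase, and compare gradients from matching phases. This won't hurry the slow bottles, but those that start late can still give usable DNA.

If there is a lag and our conclusion depends on its cause, I'll check the stock's purity and concentration by GC-MS and try a repurified or independently made lot. If that removes the lag, I'll switch. Otherwise isotope sensitivity looks more plausible, and I'll allow longer or try less label.

Should gas measurements prove impossible, the first thing to try is taking some labelled bottles with the controls and saving others for later, though no spacing is established.

My timetable will specify a growth phase, with one harvest if the curves coincide and separate harvests if they don't.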